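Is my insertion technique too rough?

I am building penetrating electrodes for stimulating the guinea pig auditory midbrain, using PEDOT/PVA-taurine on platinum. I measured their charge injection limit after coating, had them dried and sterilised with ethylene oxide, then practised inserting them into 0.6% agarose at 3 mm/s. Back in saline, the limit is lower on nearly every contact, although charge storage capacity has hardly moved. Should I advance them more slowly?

The loss may well have happened before they touched the gel. Your two readings span drying and sterilisation, which together tend to reduce this coating's injection limit while storage capacity can initially hold steady. Agarose insertion should add little change.

To find out, take unused electrodes and measure at four stages: after 24 hours in buffered saline; after drying, sterilisation, aeration and complete rehydration; inside the agarose; and after removal. The second stage is your pre-implant baseline, and insertion should be judged against it. Your speed is already within the suitable 2–6 mm/s range.

Use identical charge-balanced biphasic pulses throughout, varying only amplitude. Find the current at which the cathodic endpoint, with the access step subtracted, hits −0.6 V against Ag/AgCl. Divide the charge per phase by geometric contact area.

There are few data on this effect and no standard percentage, so calculate each device's own ratio and include some that are only dried and rewetted. Also put them under a microscope, because electrical tests can miss peeling.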